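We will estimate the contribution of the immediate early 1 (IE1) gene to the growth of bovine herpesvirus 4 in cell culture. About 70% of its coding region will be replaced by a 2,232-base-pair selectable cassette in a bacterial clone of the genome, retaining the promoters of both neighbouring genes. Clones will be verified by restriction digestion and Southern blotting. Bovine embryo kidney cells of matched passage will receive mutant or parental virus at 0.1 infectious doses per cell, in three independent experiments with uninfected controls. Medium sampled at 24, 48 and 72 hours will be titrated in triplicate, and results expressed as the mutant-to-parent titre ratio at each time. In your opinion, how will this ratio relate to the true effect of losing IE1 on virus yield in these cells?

I first ask whether the mutant differs from its parent in anything important besides IE1. Removing about 70% of the coding region should abolish function, but the cassette could disturb neighbouring transcription. To mislead me, it would have to alter a neighbour enough to limit growth. Both promoters are retained, so I have no particular reason to expect that. The net length change is also only around one percent of the genome, too little to make packaging trouble likely.

Next I consider an unintended mutation in the bacterial clone. Digestion and Southern blotting exclude large rearrangements but miss point changes. Such clones are generally stable, though, and a chance change that substantially affects yield is unlikely. A revertant would confirm the attribution if a defect appeared.

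Finally, I wonder whether the sampling could hide a difference. At 0.1 infectious doses per cell, roughly 90% of cells initially escape infection, so there is room for a defect to show during spread. The parent might plateau late and let a slower mutant catch up, but the earlier samples should reveal that.

I therefore expect the ratio to track the true effect of losing IE1 on released infectious yield at each time, within titration error. It should be near one if IE1 is dispensable in these cells, and correspondingly below one if IE1 promotes growth.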